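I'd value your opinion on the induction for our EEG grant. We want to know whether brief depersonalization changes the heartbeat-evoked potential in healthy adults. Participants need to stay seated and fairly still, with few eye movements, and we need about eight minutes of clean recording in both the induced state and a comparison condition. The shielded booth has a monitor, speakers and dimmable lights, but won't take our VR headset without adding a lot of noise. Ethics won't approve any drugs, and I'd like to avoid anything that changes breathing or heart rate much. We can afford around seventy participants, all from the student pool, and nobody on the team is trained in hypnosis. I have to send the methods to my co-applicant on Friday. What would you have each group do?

I'd use mirror gazing in dim light, with 35 people randomized to it and 35 to a reading control. It reliably produces mild, brief dissociation in students, keeps them still and adds no electrical noise. Separate groups avoid carryover, and that sample gives 80% power for an effect of about d = 0.7, or somewhat smaller with baseline adjustment.

- Both groups start with eight minutes of resting baseline, viewing a fixation cross, broken by short rests since prolonged staring can itself cause dissociation.
- The induction group gazes at the bridge of their nose in a mirror about 40 cm away, blinking normally, lit dimly from behind at roughly 1 lux on the face. Run twelve minutes and analyze the last ten, which leaves room for artifact rejection. Record during gazing, because the state fades quickly afterward.
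- Controls spend the same time reading a neutral factual article at matched luminance, shown word by word at fixation to limit eye movements, with onsets independent of the heartbeat. Avoid passive video, since watching alone in dim light can itself raise depersonalization and shrink your group difference.

Give both groups neutral instructions, and measure state depersonalization, absorption and anxiety before and immediately after, using the CADSS self-report items for depersonalization. Screen out dissociative disorders, PTSD, psychosis, panic and body dysmorphia, and measure trait dissociation on a separate day.

Record ECG, EOG and respiration throughout, so you can show that cardiac artifact and breathing don't explain the result. Preregister a frontocentral cluster and a window such as 250 to 450 ms after the R peak, and compare groups with baseline amplitude as a covariate.

The main weakness is that seeing your own face, or attending to text, may itself alter the heartbeat-evoked potential, so also test whether the change tracks depersonalization within the mirror group. For a closer visual match, controls could instead judge the age of neutral, unfamiliar faces, matched for size and luminance and changing every 20 to 30 seconds, with epochs around the changes discarded. If your co-applicant wants faces out altogether, use ten minutes of dot staring against reading. It's visually cleaner, though probably milder.

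Write in a pilot of about eight people to check that the groups separate, with dot staring as the named fallback. Neither word-by-word reading nor the face task is an established control, so check that the controls' own depersonalization stays flat.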